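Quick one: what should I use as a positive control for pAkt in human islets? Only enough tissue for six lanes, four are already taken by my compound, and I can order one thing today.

Order recombinant human IGF-1 and use it at 100 ng/mL for ten minutes. Shipped human islets can resist both IGF-1 and insulin, partly through mTOR feedback. This varies between labs, so check yours against vehicle.

- Use your two remaining lanes for IGF-1 and vehicle. If vehicle is already among your four, try IGF-1 plus 20 µM MSDC-0160 to damp mTOR (90 minutes, unstarved, in culture medium), if you can borrow some. Otherwise use 100 nM insulin.
- Starve the other samples for two hours in 2.8 mM glucose with 0.1% BSA, and refresh the buffer just before treatment to lower basal pAkt.
- Lyse with fresh phosphatase inhibitors, then reprobe the same membrane for total Akt to save tissue.

If IGF-1 won't arrive in time, use 20% FBS for 15 minutes. Lysate from an insulin-treated cell line costs no islets, though it only validates the blot.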